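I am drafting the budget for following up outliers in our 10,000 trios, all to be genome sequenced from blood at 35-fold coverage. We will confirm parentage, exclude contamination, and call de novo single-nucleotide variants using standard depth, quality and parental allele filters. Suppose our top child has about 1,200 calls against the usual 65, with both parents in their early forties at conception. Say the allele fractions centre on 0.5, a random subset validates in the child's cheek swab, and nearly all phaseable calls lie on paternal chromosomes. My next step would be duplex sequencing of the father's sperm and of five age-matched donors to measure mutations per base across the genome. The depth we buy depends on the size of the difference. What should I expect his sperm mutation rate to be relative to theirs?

If all these calls were new mutations, the father would have contributed nearly 1,200, against perhaps 65 to 70 for a man of his age, suggesting a rate about seventeen times the donors'. Age cannot explain that. Repair defects or chemotherapy can raise germline rates, but this would be an extraordinary increase, so the calls deserve scrutiny before they set your budget.

Sequencing errors would not validate in the cheek swab. A blood clone in the child would affect both parental chromosome sets, and mutations arising later in development would have fractions below 0.5. I accept that the child carries these variants and got them from the father. But are they new? The only evidence is their absence from his blood.

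Suppose a clone carrying a deletion, or a stretch of copy-neutral loss of heterozygosity, has taken over most of his blood. His germline retains both haplotypes. If he transmits the one his blood has lost, every variant unique to it, and absent from the mother, looks de novo. Those calls would be heterozygous, present in the cheek and paternal, just as you describe. At roughly one such site per several kilobases, five to ten megabases could supply the entire excess. Parentage would still check out, and even a deletion would leave about seventeenfold coverage, enough for many depth filters.

Such a dominant clone is rare in the early forties, but you are selecting the most extreme of 10,000 families, and one event would explain everything. In that case his sperm would carry ordinary inherited variants and an ordinary mutation burden, and depth chosen for a seventeenfold difference would probably leave you with an imprecise null.

My expectation is therefore a ratio near one, held with moderate confidence until you inspect the existing calls. Check whether they cluster in one region, and whether they are known population variants. Both would point to loss in his blood, whereas scattered, novel calls would overturn my expectation. Hold the duplex purchase until you have looked.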